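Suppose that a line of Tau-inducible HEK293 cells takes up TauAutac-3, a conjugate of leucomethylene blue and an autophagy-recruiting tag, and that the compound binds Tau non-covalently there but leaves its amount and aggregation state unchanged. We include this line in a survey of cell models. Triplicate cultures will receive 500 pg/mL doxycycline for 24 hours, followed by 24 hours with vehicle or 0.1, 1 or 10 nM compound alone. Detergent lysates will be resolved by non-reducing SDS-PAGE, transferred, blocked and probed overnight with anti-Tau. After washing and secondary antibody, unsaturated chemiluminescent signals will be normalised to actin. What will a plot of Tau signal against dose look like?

An immunoblot signal depends on how much Tau reaches the membrane and how well the antibody recognises it. All cultures receive the same induction, and the compound changes neither the amount of Tau nor its aggregation. Each lysate should therefore contain the same amount of extractable Tau, distributed among the same bands.

Could bound compound cover the epitope and make Tau appear to have been degraded? It would have to remain on a substantial share of the Tau molecules until the antibody arrived. Here the binding is non-covalent. Lysis dilutes the compound, SDS coats the protein and disrupts the interactions holding a small ligand in place, and electrophoresis separates the two. Transfer, blocking and overnight incubation then take place in large volumes of compound-free buffer. With no more than 10 nM in the original medium, there is no realistic reservoir for rebinding. Omitting the reducing agent preserves disulfide bonds, but it does not protect this kind of complex from SDS. Epitope masking will not affect the measurement.

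The Tau bands should consequently have the same positions and intensities in the vehicle and treated lanes. Normalising to actin corrects for modest loading differences, and unsaturated exposures keep the signal responsive to the amount of protein. The triplicates will show ordinary blotting scatter, perhaps roughly 10 to 20 percent, with no consistent relationship to dose.

The plot will be flat. With vehicle set to 100 percent, the Tau-to-actin signal will remain at about 100 percent at 0.1, 1 and 10 nM.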